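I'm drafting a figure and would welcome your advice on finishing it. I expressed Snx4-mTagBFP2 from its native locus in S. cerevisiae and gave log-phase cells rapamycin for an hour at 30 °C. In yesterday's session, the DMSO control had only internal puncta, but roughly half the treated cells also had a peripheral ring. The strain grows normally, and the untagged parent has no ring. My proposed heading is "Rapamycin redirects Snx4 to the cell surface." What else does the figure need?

It needs the same result with Snx4-GFP. Internal yeast proteins carrying mTagBFP2 often appear at the plasma membrane because of the tag, and a single strain can have rings one day and none the next. Yesterday's contrast could have arisen without any drug effect. Neither healthy growth nor a dark parent excludes that, and moving mTagBFP2 to the other end would keep the suspect fluorophore.

Integrate GFP at the same locus and terminus with the same linker, so that promoter and copy number also match. On at least three separate days, image both strains side by side in DMSO and rapamycin. Plot ringed cells divided by total cells for each day without pooling.

Keep your heading only if the GFP rings reliably follow rapamycin. That remains possible, since the artifact is known only from qualitative observations of unstressed cells. If the rings are confined to the blue strain, describe them as a probable tag artifact. The puncta may still be usable once checked against organelle markers.

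For now, mention the ring as a suspected artifact and leave trafficking out of the draft.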